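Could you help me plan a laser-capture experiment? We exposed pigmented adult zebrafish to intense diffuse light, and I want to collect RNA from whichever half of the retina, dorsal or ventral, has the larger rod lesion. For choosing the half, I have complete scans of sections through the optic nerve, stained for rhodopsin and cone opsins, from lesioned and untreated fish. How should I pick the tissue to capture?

A quick split at the nerve could send you to the wrong half. The zebrafish nerve head sits ventrally, so a central rod lesion can lie dorsal to it while being mostly in ventral retina.

Trace each retina from its ventral to its dorsal margin and mark half that length. Locate the rod lesion using a fixed cutoff, such as 50% rhodopsin loss against matching control positions. Measure how much lesion lies on each side of your mark, compare within fish, and capture using that same boundary. Map each cone subtype separately, since its lesion may favor the opposite half.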